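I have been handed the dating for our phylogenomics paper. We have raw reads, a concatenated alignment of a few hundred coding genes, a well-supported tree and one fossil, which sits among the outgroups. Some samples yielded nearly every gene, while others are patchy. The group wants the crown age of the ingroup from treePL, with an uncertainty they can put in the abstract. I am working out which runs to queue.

Bootstrapping won't be enough, because every replicate inherits my processing. The age roughly follows crown depth divided by calibrated node depth, so processing could shift it by tens of percent without altering relationships. I'll align two ways, one codon-aware, and filter each at 15%, 50% and 80% of genes per sample, keeping the taxa defining both nodes. With the calibration fixed, I'll refit branch lengths, cross-validate smoothing and date bootstraps for all six. The abstract gets their spread, labelled a sensitivity range, alongside the estimate from the best-quality data.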